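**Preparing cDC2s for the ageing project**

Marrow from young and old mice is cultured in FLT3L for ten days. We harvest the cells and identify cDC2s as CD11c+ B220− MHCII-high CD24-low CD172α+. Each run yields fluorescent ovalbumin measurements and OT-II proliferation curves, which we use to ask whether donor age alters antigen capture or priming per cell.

About half of this gate can consist of DC-lineage precursors that take up antigen heavily yet prime weakly.

1. Include CD115, CX3CR1 and CD83, staining on ice because CD115 is unstable.
2. Collect CD115− CX3CR1− cells as cDC2s, because the precursors carry both markers despite being MHCII-high.
3. Then distinguish mature from immature cDC2s by CD83. Used alone, it would group precursors with immature cells.
4. Compare ages within each subset and report frequencies, including precursors, because a different mixture can mimic an effect of age on function.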